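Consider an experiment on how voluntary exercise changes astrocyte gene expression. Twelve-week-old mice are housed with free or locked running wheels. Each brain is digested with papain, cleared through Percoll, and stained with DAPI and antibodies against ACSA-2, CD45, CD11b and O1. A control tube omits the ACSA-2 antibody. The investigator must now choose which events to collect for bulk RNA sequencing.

Collect only ACSA-2-high events. Among live singlets negative for CD45, CD11b and O1, staining above the control includes a bright population and an intermediate one. Gate them separately, and use their different forward and side scatter profiles to place the boundary. The intermediate population carries both neuronal and endothelial RNA, which the exclusion antibodies do not target. Although few adult neurons survive digestion, RNA can persist in fragments that lack nuclei and therefore pass as DAPI-negative. Leaving out the intermediate population can bring both contaminating signals very low.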